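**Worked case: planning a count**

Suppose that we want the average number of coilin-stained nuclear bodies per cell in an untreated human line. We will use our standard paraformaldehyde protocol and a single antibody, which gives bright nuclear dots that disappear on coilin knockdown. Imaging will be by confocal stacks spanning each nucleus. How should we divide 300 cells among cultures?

The usual worry, that some dots lie outside the focal plane, is met by imaging whole nuclei.

Less obviously, we are probing a packed structure, where a target can be present but unreachable. An antibody against the mitochondrial protein p32 can stain well elsewhere and miss nuclear puncta altogether. Blank puncta therefore mean little until the same antibody is tested on ones containing fluorescently tagged target.

That concern arises when staining inside the structure is unproven. Here the bodies themselves stain under this protocol, and knockdown confirms the signal's identity, so no fusion control is needed.

Image 100 cells from each of three independent cultures. Apply one size and intensity threshold throughout, and report the mean and spread of the three culture averages.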